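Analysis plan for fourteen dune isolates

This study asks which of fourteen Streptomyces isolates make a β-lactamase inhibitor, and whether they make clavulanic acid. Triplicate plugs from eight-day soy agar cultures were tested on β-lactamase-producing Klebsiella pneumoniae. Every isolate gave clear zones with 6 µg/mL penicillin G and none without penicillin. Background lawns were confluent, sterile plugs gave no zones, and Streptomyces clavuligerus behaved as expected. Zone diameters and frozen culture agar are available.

The existing plates will be analysed as they stand. A screen at 6 µg/mL can mislead when isolates give no zone, because weak inhibition may become visible only with more penicillin. Such negatives need retesting at 60 µg/mL beside a penicillin-free plate, however good the positive control looks. Here all fourteen isolates gave zones at the customary dose. There are no negatives to recover, so no higher-dose plates are planned.

1. We will tabulate the mean and range of zone diameters for each isolate, together with the medium, culture age and penicillin dose. Diameters will be treated as descriptive, since they depend on diffusion as well as the amount and potency of the compound.

2. We will classify all fourteen as candidate inhibitor producers. Their zones required penicillin, which argues against direct antibiotic action, and the sterile plugs exclude clearing by the medium alone.

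3. We will extract a portion of each culture with methanol. Ethyl acetate will be avoided because it can leave polar inhibitors behind.

4. We will measure nitrocefin hydrolysis by cell-free indicator extract in the presence of each culture extract. A control will contain the same amount of solvent. Percentage inhibition will be calculated as 100 × (1 − rate with extract ÷ rate with solvent), and reproducible slowing will count as confirmation.

5. We will prepare separate aqueous extracts, derivatize them with imidazole and analyse them by HPLC against a clavulanic acid standard. This step is needed because strains making no clavulanic acid can still give zones at 6 µg/mL.

6. We will report each isolate as a confirmed producer with clavulanic acid detected, a confirmed producer without detectable clavulanic acid, or an unconfirmed candidate. Activity in the second group will remain unassigned to any compound until purified material has been tested.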